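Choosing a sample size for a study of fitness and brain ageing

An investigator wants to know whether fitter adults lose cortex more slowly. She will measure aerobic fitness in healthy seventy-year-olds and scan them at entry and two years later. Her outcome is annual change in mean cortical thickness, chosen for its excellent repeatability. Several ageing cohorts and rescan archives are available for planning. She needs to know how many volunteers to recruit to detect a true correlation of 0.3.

A standard calculation suggests about 85 volunteers, but assumes that slopes are measured perfectly. Whole-cortex averaging cannot deliver this. It suppresses real differences in thinning about as much as error, leaving reliability near or slightly above that of a typical region.

Begin with longitudinally processed data. Estimate slope variance, S, in comparable adults with at least four scans over more than four years, fitting slopes in percent per year after removing nonlinear age, sex and scanner effects. Estimate error variance, E, as half the variance of percentage differences between rescans days to weeks apart. Reliability is R = S/(S + E/T), where T sums the squared deviations of scan times from their mean.

The observable correlation is r = 0.3√R. For 80% power at a two-sided 5% level, recruit n = 3 + (2.8/atanh r)². If R were 0.2, this would require about 430 people. Repeat with different source cohorts, because estimates transfer poorly.

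Above all, consider waiting longer. A six-year interval raises T from 2 to 18, reducing that requirement to about 125 before dropout, assuming linear change and independent errors.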